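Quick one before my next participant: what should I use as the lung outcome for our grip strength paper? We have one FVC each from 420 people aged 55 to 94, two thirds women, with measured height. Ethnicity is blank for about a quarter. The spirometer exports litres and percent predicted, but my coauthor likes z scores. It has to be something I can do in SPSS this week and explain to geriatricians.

Use FVC in litres, with age, sex and height as covariates. It needs no ethnicity data, avoids reference equations that are thinly supported in the very old, and gives geriatricians a result they can picture: so many mL of FVC per 5 kg of grip.

In SPSS, run a linear regression with FVC as the dependent variable and grip, age, sex and height as predictors, adding smoking and weight if you have them. Divide grip by five first to get that unit. Check whether you need age squared or a grip by sex interaction, and plot men and women separately, since pooling them exaggerates the raw correlation.

For your coauthor, add GLI Global z scores as a sensitivity analysis. Those equations don't ask for ethnicity and run to age 95, so all 420 people stay in. Upload age, sex, height and FVC to the free Global Lung Function Initiative online calculator, then merge the results by ID. Keep age and sex in that model too, because grip depends on both. I'd make z scores the main outcome only if your question is who has abnormally low FVC, meaning below -1.645. In that case, also run GLI 2012 Other, which needs no ethnicity either, and report both if conclusions differ. GLI Global expects slower decline with age, so the choice can change who counts as low, especially among your oldest women.

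Keep percent predicted for the descriptive table at most, as its normal range widens with age and the spirometer may have silently assigned a default ethnicity to your blanks.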